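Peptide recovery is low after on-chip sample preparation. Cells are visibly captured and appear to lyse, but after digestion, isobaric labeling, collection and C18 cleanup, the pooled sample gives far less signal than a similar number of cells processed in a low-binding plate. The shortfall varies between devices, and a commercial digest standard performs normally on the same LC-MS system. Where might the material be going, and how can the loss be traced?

My best bet is adsorption to PDMS and tubing, followed by incomplete collection, since both vary between devices. Trace it by passing a cell-equivalent amount of prelabeled digest through several chips. Compare with equal aliquots taken through C18 alone and injected directly.

- If only the chip aliquot is low, rinse with aqueous buffer, then 50% acetonitrile, analyzing each separately. Peptides in the aqueous rinse indicate dead volume, so shorten the tubing and flush with several chamber volumes. Hydrophobic peptides in the organic rinse indicate adsorption, so precoat with DDM and include 0.01 to 0.05% in the reagents. If neither recovers anything, check for valve leaks with dye.
- If the C18 aliquot is also low, dilute acetonitrile below 3 to 5%, acidify to pH 3 or lower, and use a smaller bed or an online trap.
- If both recover well, suspect the chemistry. Search existing data with the tag as a variable modification. Labeling below about 95% calls for fresh reagent and a pH check, while excess missed cleavages suggest trypsin adsorption or evaporation, so add enzyme and humidify. Depleted nuclear and membrane proteins point to incomplete lysis.

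Do that search first, as it costs no sample. If you add hydroxylamine and then formic acid inside PDMS, also watch for darkening or bubbles that could displace sample, and if you see either, quench with about 50 mM Tris at pH 8 for an hour instead. If losses persist, collect into a labeled carrier digest to protect the downstream steps, or capture on the chip and process in the plate.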